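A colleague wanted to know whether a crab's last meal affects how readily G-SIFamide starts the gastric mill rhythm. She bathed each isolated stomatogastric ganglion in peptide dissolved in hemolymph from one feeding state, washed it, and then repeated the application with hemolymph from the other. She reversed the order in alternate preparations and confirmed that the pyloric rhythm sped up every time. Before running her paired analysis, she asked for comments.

Keep only each ganglion's first application of peptide in hemolymph, and compare fed with unfed as independent groups. That first exposure largely suppresses gastric mill activation for hours despite washing, so whatever comes second looks weak. Reversing the order only dilutes the feeding effect, and pyloric acceleration offers no reassurance because it survives the desensitization. Score the retained recordings by inferior cardiac neuron bursts of at least one second with pyloric interruptions, without demanding lateral and dorsal gastric alternation. In future, randomly allot each ganglion a single hemolymph type.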